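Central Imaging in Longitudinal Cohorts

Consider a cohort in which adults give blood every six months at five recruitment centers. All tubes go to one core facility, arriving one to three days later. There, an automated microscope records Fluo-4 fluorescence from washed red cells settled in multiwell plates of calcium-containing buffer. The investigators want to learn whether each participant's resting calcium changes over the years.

Each reading arises from calcium entry and extrusion in the well, so it reflects how well the cells survived transport. Ambient heparin keeps plasma calcium normal but leaves cells starved and leaky, inflating the signal. Warm EDTA fails too. Supply every center with citrate-phosphate-dextrose-adenine (CPDA) tubes and require transport at 4°C without freezing. Cold conserves fuel, and the added glucose offers some protection if cooling lapses. Because laboratories report mixed findings, confirm on your instrument that the longest delay shifts readings from fresh values by much less than the change you seek.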